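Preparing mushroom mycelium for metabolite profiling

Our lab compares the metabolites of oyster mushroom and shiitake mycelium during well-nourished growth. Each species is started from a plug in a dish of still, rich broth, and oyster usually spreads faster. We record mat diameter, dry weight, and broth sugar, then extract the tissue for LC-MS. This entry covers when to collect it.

Each profile comes from a mat consuming a finite nitrogen supply, and growth can continue after that supply is gone.

1. Reserve uninoculated broth, because it defines the starting level.
2. Assay free amino acids in filtered, deproteinized broth from 10% coverage onward, because weight and sugar can miss early depletion.
3. Harvest each species while the ratio of spent to starting concentration is about 0.5 or higher, because late profiles may reflect starvation. This threshold is untested in mushrooms, so check younger mats too.
4. Confirm similar ratios in every dish, because plugs vary in vigor.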